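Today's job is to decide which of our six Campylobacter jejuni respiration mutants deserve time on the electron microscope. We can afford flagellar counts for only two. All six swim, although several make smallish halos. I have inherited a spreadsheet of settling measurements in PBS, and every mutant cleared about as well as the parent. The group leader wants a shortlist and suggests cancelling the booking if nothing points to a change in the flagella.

I should keep the booking and repeat the settling assay in Mueller-Hinton (MH) broth with 0.002% Tween-20, read at 24 hours, before ranking anything. PBS and plain broth can both make a partly flagellated population look normal, so this spreadsheet could exclude exactly the mutants we want to examine.

I will set up triplicate glass tubes with 5 mL at an OD600 of 1.0, each containing 10 µL of 1% Tween-20. The parent and an aflagellate control go in too, with PBS and plain broth sets alongside. I will read the top 1 mL immediately, leave the tubes still in air at room temperature, and read the top 1 mL again at 24 hours. The score is 100 × (initial OD − later OD) / initial OD. A 48-hour reading will be secondary, since slow strains can catch up.

Mutants that reproducibly lag, especially those that also swim poorly in 0.4% MH agar, get priority. Support for this recipe is thin, so I will list the others as unresolved until someone counts their flagella.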